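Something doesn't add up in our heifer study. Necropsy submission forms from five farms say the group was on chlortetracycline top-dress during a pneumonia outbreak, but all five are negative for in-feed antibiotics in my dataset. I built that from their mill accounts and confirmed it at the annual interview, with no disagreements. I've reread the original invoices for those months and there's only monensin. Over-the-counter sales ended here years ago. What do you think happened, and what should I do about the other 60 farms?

Most likely the chlortetracycline was prescribed, bought in bags from the vet or a distributor, and top-dressed by hand. It would bypass the mill, and farmers may remember it as outbreak treatment rather than medicated feed. Your sources can therefore agree while missing the same farms.

1. Ask the submitting vets for prescriptions, including handwritten ones, and dispensing records. If there are none, ask about leftover or borrowed stock, and whether the treatment was actually given.
2. Treat the five as probable users, recoding them once confirmed.
3. Consider negatives among the other 60 unverified, since necropsies only reveal farms that submitted deaths. With consent, obtain veterinary and supplier records for all 65, covering every practice they use, and match prescriptions to purchases.
4. Reinterview whoever feeds the heifers, asking about each outbreak and showing photographs of crumbles and pellets.

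If records are unobtainable, report your user count as a minimum, rename your variable "mill-supplied antibiotics" and run a sensitivity analysis for missed use.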